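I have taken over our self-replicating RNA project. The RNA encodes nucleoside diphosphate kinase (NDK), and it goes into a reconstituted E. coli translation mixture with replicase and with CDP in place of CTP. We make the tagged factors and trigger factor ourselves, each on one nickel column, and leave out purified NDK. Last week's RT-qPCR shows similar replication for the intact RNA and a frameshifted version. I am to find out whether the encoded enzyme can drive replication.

These signals arise whenever anything in the tube turns CDP into CTP, including host NDK that came along with our proteins. A 0.1% impurity in a micromolar component supplies nanomolar enzyme, so the matching signals cannot yet tell me that the gene is ineffective.

My first change is to drop trigger factor. Translation does not need it, and its preparations can keep high NDK activity through purification that cleans other proteins. Another column might achieve little.

I will put every remaining tagged protein through two successive affinity columns, starting with high salt and nonionic detergent washes. The ribosomes get two washes with 0.33 M KCl and 1% Triton X-100, followed by exchange into low-salt buffer.

The evidence for this comes from one laboratory, so I will check each component before and after cleaning by measuring ATP made from ADP and CTP. A control without CTP will reveal myokinase. Then I will confirm that adding NDK mRNA stimulates replication and repeat the frameshift comparison. I expect lower translation yield, so I am saving some old mixture for expression gels.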